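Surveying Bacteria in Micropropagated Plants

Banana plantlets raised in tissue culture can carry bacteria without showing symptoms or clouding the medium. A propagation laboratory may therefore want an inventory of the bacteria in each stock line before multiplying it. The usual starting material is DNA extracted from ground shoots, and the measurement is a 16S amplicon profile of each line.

Plastids and mitochondria descend from bacteria and retain similar rRNA genes. A conventional profile of a shoot can consequently consist almost entirely of banana sequences, concealing its inhabitants.

Begin by sequencing a few extracts with the chloroplast-discriminating primers 799F/1193R, purifying the bacterial V5–V7 band away from the larger mitochondrial one. This can leave poplar or olive libraries practically free of host, yet fail badly in tomato galls. Because laboratories' results disagree, only classified reads from the shoots themselves show whether it is enough.

Where substantial host signal survives, supplement the first PCR with blocking oligonucleotides for the organelles detected. These bind the host's rRNA genes exactly, pair poorly with bacterial genes and end in a 3′ C3 spacer that polymerase cannot extend. Design them to melt above the primers, optimize their concentration with the annealing temperature, and continue selecting by size.

Gains can reach roughly twentyfold in difficult material such as galls, although host reads may still form the majority. Before surveying every line, sequence about three blocked and unblocked pairs and a blank to measure the benefit and check whether any bacteria disappear.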